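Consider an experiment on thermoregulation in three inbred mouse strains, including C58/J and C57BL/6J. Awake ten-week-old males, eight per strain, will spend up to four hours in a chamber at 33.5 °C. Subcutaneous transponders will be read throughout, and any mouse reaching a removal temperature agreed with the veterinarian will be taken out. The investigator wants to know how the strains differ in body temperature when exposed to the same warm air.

Most people would put every strain at one chamber setting and compare the temperature curves, and here that is correct.

A shared setting causes trouble when the purpose is to give every strain the same body temperature. C58/J males reach 39.5 °C in air at 33.5 °C, while C57BL/6J males need 38.5 °C, a setting that can carry C58/J beyond 40 °C. An experiment on the effects of a matched fever therefore needs a cool initial check and, for a strain that runs hot, a trial of its own lower setting. In the present design, however, body temperature is the outcome. Adjusting the air for each strain would erase the difference being measured.

The work proceeds as follows.

1. Implant the transponders at least three days beforehand, and record each animal's resting temperature at the same time of day.
2. Let the chamber stabilise at 33.5 °C. Verify the air temperature at cage level and record the humidity.
3. Include all three strains in each session, rotating cage positions. Keep handling and fluid provision the same for all.
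4. Read every mouse at least every 20 minutes, and more often when its temperature is climbing quickly. Watch those with low baselines as closely as the rest.
5. Remove and cool any animal that reaches the agreed limit or shows distress, and record the time.
6. Return the others gradually to room temperature at the end.
7. Compare absolute temperatures and changes from baseline, treating the mouse as the experimental unit. Report removals by strain, since silently dropping the hottest animals would understate their strain's response.

The curves will show how the strains differ, although identifying a cause would take further measurements, such as activity, metabolic rate and heat loss. For the question posed, run all three strains at 33.5 °C as planned.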